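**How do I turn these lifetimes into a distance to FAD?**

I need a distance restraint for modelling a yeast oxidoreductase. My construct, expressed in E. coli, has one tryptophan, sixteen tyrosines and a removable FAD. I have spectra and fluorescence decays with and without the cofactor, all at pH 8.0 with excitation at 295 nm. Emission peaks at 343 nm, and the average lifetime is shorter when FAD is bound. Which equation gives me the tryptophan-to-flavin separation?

**Best answer**

The equation needs lifetimes belonging to one donor, and yours may not. Protein tyrosines can have pKa values of 7-8, leaving them half ionized or more in your buffer. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so it can pass for tryptophan and corrupt the distance. Step 1 matters most.

1. Mutate away the tryptophan and record emission at matched concentration, pH and settings, with and without FAD. If it is negligible, keep your donor and go to step 5.
2. If the variant emits, follow its absorbance at 295 nm across pH, alongside free tyrosine, and fit the pKa. A transition near 8 points to tyrosinate. This evidence is indirect, so check for contaminants, unfolding and flavin changes. Subtracting the variant's signal is only a rough correction, since the mutation may alter it.
3. Put 7-azatryptophan at the donor position. Grow a tryptophan auxotroph carrying your construct, wash the cells, starve them for about 30 minutes, add the analogue and then induce.
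4. Excite at 310-320 nm and collect near 380 nm. Make sure unlabelled enzyme has no band there and labelling preserves activity and kinetics.
5. Fit the donor's anisotropy decay to r(t) = r₀exp(−t/θ). A θ around 1 ns indicates a mobile side chain, while a value matching overall tumbling indicates a fixed one.
6. Measure donor lifetimes with FAD (τDA) and without it (τD), and calculate E = 1 − τDA/τD. Cross-check E against the enhancement of flavin emission, because removing FAD can change the structure.
7. Calculate R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for the donor you actually used. R₀ scales with the sixth root of the orientation factor κ². The customary 2/3 assumes free rotation, and 0.02 would roughly halve your answer, so give your model a range if the donor is immobilized.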